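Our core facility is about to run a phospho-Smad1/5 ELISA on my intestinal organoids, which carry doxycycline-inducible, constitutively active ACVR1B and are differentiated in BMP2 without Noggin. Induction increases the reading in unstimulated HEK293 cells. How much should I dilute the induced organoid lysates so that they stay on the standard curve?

Run a dilution series that includes undiluted lysate, as induction might lower the reading. Unlike your HEK293 cells, these organoids already signal through BMP receptors, whose type II partners abundant ACVR1B may capture. Estimate direct output by comparing induced and uninduced wells under Noggin, then measure the net change under BMP2. A decrease there means the loss outweighs the addition. In that case, express extra ACVR2A with and without doxycycline. Reversal suggests that the partner was limiting, although it could also reflect greater ACVR1B activity.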